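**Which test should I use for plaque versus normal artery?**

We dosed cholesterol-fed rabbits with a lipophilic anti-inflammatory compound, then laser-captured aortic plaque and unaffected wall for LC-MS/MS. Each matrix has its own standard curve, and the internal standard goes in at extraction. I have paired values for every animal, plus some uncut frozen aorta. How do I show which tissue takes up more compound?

Most people would run a paired test on log concentrations, but that treats unequal recovery as biology. Laser capture can under-read one tissue badly enough to invert the comparison, and standards introduced at extraction won't warn you.

First, hand-dissect plaque and normal wall from those rabbits' spare aorta and assay them as homogenates. Work out captured concentration over homogenate concentration for every pair, and call each tissue's geometric mean f. Your corrected plaque-to-wall ratio is the raw ratio × f(wall) / f(plaque). Base your inference on that, allowing for error in both factors.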